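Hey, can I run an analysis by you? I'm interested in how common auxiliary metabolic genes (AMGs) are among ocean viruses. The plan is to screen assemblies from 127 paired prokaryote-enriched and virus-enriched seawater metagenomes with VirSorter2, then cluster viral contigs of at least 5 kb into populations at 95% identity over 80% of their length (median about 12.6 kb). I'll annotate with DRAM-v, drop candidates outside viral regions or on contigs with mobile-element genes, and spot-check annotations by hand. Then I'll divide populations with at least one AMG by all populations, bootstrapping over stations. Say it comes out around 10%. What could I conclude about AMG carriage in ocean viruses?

The calculation counts populations as AMG-negative whenever their assembled sequence lacks an AMG. However, a median contig of 12.6 kb covers only about a quarter of a roughly 50 kb phage genome, and much less of a large cyanophage. A single AMG in that 50 kb genome would be missed about three times in four. Multiple AMGs and longer contigs soften the loss, but it could readily be twofold or more. Non-overlapping fragments of one virus can also count as separate populations. Bootstrapping over stations cannot reveal this bias, because every station shares it.

Host contamination pushes the other way, but the filters and manual checks make it unlikely to offset so large a loss.

The supported conclusion is that about 10% of recovered populations have a recognisable AMG in their assembled portion. True carriage among the sampled, mostly double-stranded DNA viruses is probably substantially higher. To estimate it, fragment complete genomes to match the observed contig lengths, run the same pipeline and correct for the fraction of carriers detected. Then compare that estimate with the near-complete populations identified by CheckV, allowing for their bias towards small genomes.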